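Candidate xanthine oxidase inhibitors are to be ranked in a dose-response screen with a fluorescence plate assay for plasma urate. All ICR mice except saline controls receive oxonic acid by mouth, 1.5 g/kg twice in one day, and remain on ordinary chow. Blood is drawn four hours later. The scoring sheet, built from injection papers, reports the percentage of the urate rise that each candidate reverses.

1. Pilot oxonic acid against saline at one, two, four and eight hours, because injections predict gavage poorly and laboratories report mixed outcomes.
2. Withhold scoring until a rise is confirmed. Even three days of this regimen can leave four-hour urate near control, making the denominator almost zero.
3. If necessary, add 1.5 g/kg inosine per dose to supply precursor, expecting only about 120 µM.
4. Alternatively, try oral potassium oxonate alone at 250 mg/kg daily for seven days. This can work in Kunming mice, but check for accompanying kidney damage.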